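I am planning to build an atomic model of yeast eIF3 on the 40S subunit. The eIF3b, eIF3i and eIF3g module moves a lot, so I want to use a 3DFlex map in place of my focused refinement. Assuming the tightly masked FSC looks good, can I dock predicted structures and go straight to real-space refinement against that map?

Read the unmasked FSC too, alongside both curves from focused refinement of the same particles. Some 3DFlex maps resolve moving subunits better but have spurious high-resolution correlation that tight masking hides. It may come from fitting background noise, or perhaps from interpolation artifacts beyond the mask.

Your yeast map might be unaffected, in which case choose the better density. If only 3DFlex shows an unmasked plateau or rise, there is a reasonable compromise, though I can't say it outperforms your plan. Filter that map well coarser than the onset, dock the mobile module there, and finish and refine the full model against the focused map.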